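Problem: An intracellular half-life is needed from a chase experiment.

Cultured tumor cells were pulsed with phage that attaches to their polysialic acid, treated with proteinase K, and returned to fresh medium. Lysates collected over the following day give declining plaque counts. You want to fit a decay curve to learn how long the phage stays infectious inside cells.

Action: Rerun the chase before fitting. Protease leaves some external phage infectious, so your curve can mix intracellular decay with detachment and late entry. Acid is a poor substitute because it can harm cells and still strip incompletely.

End the pulse with three changes of medium containing 1 mg/mL polysialic acid, each for five minutes at 37 °C, to compete phage off. Follow with five PBS washes. At every time point, titer matched samples with and without lysis, and fit the difference. If unlysed counts are substantial, repeat with more competitor or rounds.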